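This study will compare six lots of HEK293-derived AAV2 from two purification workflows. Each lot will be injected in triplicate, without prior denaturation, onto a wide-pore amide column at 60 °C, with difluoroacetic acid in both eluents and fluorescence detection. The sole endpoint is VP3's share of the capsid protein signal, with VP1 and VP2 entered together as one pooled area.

The natural first choice is to integrate the hot runs as they stand, and here that is sound. Cooling to 25 °C becomes necessary when VP1 and VP2 are reported individually, since their overlap at 60 °C moves VP1 signal into VP2 and roughly halves their ratio. Our endpoint pools the pair, so that transfer cancels out. We will therefore retain 60 °C, divide the VP3 area by the total capsid protein area, average the injections within each lot, and compare workflows using the lot means.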